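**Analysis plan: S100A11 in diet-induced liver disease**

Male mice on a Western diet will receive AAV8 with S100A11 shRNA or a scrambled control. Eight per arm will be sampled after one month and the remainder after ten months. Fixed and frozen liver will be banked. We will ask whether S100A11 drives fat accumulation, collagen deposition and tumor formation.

Specificity is usually checked by qPCR or brief cell culture, but both can miss partial S100A10 protein loss during sustained knockdown. We will therefore blot both proteins in treated and control livers at each collection, using paralog-specific antibodies. Evidence for this loss is limited, but it could overstate the fibrosis benefit and obscure tumor protection, since S100A10 depletion lessens scarring yet favors tumors in fatty liver. If S100A10 falls, we will attribute outcomes to the treatment and add an S100A10-only knockdown arm to establish its effect on steatosis, where laboratories disagree.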